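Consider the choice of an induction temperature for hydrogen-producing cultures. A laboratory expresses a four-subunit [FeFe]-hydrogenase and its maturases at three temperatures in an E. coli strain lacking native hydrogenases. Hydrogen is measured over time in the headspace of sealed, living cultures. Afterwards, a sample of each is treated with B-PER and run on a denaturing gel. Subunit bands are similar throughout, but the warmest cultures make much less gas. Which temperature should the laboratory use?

These data arise at two separate stages. The gas comes from enzyme working inside intact cells, whereas the bands come from polypeptides extracted later.

Strong bands with weak activity deserve suspicion when the activity is measured after detergent lysis, which can leave a multisubunit hydrogenase recoverable but almost inert. One would then repeat the extraction by sonication under inert gas with DTT and FMN. Here, however, every gas reading was taken before any detergent was added. Lysis cannot have affected those readings, and a denaturing gel does not require active protein.

The usual analysis is therefore correct. Convert headspace readings to amounts of hydrogen using gas standards, fit the linear part of each time course, and divide the slope by biomass. Compare the means and spread of independent cultures, and choose the temperature with the best reproducible rate, checking total yield if output per bottle matters. The warmest condition really is poorer for hydrogen production, although these measurements cannot say whether folding, maturation or electron supply is responsible.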